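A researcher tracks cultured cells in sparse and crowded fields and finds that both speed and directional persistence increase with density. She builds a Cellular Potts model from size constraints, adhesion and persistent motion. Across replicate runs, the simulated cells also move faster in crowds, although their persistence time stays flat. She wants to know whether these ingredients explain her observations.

**1. Why is the matching speed trend not enough?**

Size constraints do not hold a cell's pixels together. Driven cells may split and filter through one another, gaining speed where they should be blocked. Centroid tracks conceal this, and replicates simply repeat it. Faster movement without greater persistence is a reason to suspect it.

**2. What should she do before interpreting the model?**

She should view dense runs with individually coloured cells and plot the fraction having several connected components against density, allowing for periodic boundaries. Above all, she should repeat all densities with a connectivity constraint as the only change. She should then confirm realistic single-cell migration, recalibrating if required. Because the artefact's extent is poorly known, she should also vary propulsion and contact energies.

**3. How should she read the outcome?**

A speed-up that disappears or reverses when fragmentation stops should be treated as an artefact. One that survives deserves investigation by removing ingredients in turn. Even then, the model must also reproduce the increase in persistence before it accounts for her cells.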